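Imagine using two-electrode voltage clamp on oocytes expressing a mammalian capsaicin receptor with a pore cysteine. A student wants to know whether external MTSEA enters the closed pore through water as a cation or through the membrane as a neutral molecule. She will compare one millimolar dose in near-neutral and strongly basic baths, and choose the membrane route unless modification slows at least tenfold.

1. What is wrong with the usual practice of matching the slowing to the loss of cation?

It assumes that rate is proportional to active reagent. In closed rat TRPV1, cysteine 679 modification tracks the cation, yet a pH increase that depletes it at least tenfold leaves about half the rate at millimolar doses. Her rule would pick the wrong species there.

2. Which measurement should come first?

She should compare time constants at her chosen dose and one twentieth of it, holding pH at 7.4. If τ increases much less than 20-fold, she can try a line of τ against inverse concentration with an adjustable intercept. It must predict a third dose, or she should switch to doses where rate changes proportionally.

3. How can she then judge the route?

One way is to run both doses in the basic bath too. Using measured pH, she calculates cation as total/(1 + 10^(pH − 8.5)), with the remainder neutral, and plots τ against each reciprocal. She should abandon the tenfold cutoff and argue from whichever species better accounts for the whole trend.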